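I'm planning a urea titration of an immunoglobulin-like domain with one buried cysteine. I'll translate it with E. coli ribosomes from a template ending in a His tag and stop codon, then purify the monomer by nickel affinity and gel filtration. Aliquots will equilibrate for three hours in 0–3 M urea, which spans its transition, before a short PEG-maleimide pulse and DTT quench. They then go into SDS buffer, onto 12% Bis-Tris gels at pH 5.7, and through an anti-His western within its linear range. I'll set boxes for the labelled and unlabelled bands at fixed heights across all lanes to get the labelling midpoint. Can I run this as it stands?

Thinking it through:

Fixed boxes require each species to migrate to the same height throughout the titration. An acidic Bis-Tris gel would preserve peptidyl-tRNA, which could add bands with their own migration behaviour. Here, however, the stop codon releases the chain, and nickel affinity followed by gel filtration separates a domain of roughly 10 to 15 kDa from ribosomes and tRNA-linked material. Little of either should reach the gel.

Urea itself is uncharged, is diluted from at most 3 M by the sample buffer, and stays largely near the wells as the protein moves away. A domain that unfolds in such modest urea should also denature in SDS regardless of its earlier treatment. Any residual drift should be small beside the PEG shift, which is typically ten or more apparent kilodaltons for the usual reagents.

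Chemical damage is the next candidate. Three hours near room temperature in freshly made urea should generate cyanate only at micromolar levels, too little to block much cysteine. A single cysteine cannot form an internal disulfide, the starting material is monomeric, and excess DTT consumes maleimide within seconds, before SDS exposes the remaining buried thiols.

Timing also looks reasonable. Three hours is ample for most small domains of this stability, including proline isomerization over minutes. Molecules that open during the pulse can be trapped by labelling, so the midpoint may lie below the thermodynamic one, but the stated target is a labelling midpoint, which is well defined for a constant pulse. PEG may reduce transfer or detection, yet even a twofold bias would move a typical transition by only a few tenths of a molar, and scaling each band between its own plateaus removes a constant bias.

None of these risks seems large enough to change the design. The experiment can very likely be run as it stands, fixed boxes included.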